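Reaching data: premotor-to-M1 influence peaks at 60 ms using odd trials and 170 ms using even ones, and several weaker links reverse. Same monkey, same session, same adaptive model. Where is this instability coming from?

Most likely it's estimation noise from a model too flexible for half your trials, since odd and even trials should share the same physiology.

- Try slower adaptation, lower order or fewer channels. Better agreement across repeated random splits supports overfitting, though slower adaptation blurs timing. If you fit one Kalman filter jointly to all trials, fitting each separately and averaging the connectivity may be steadier, especially at high sampling rates, though peaks can lag.
- If odd versus even disagrees much more than random splits do, check for alternating targets or conditions, then balance the halves by direction and reaction time.
- If removing a few trials moves the peak, inspect those for artifacts or misalignment.

Overlay the full time courses first, as a plateau or two similar bumps can make the maximum jump. Then bootstrap whole trials. If latency stays unstable, report influence averaged over a broad window, and leave the reversing links uninterpreted.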